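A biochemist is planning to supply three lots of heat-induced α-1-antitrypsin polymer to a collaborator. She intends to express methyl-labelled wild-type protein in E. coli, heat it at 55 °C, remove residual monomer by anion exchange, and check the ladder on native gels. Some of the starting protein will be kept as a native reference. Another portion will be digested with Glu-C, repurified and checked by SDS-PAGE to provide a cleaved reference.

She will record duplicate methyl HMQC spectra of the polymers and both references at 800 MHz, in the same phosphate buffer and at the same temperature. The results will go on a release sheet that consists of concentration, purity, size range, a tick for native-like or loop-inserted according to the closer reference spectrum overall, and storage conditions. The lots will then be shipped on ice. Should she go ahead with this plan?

Polymer size is the first plausible obstacle. Antitrypsin is about 45 kDa, so chains of four to ten subunits span roughly 180 to 450 kDa. Methyl HMQC at 800 MHz can work in that range, particularly with the deuteration that usually accompanies methyl labelling, and flexibility between subunits should help. The longest chains will probably be underrepresented, but there is little reason to expect their subunits to differ in insertion state from those of shorter chains.

Residual monomer could have a disproportionate effect because its lines are sharper. Even so, 2% contamination with a fivefold to tenfold advantage in peak height would give signals only 10 to 20% as strong as the polymer's. Reversing the overall match would probably take around 10% monomer or more, which should be obvious on the native gel after anion exchange.

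The cleaved reference is also suitable. Glu-C cuts the exposed reactive loop, which then inserts into sheet A, and the loss of a fragment of about 4 to 5 kDa is visible by SDS-PAGE. Insertion changes methyl environments across much of the protein, whereas differences due to the cut itself or to subunit contacts should be more local. Matched buffer and temperature remove the main unrelated sources of shift changes. Resemblance to cleaved protein would not establish whether a subunit holds its own loop or a neighbour's, but the release sheet makes no claim about linkage. Dissociation in transit is unlikely, since these polymers are very stable, and shipping on ice avoids freezing damage.

She should go ahead as planned. The measurements are adequate for the limited description on the sheet, and none of these risks justifies further work before the three lots are shipped.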